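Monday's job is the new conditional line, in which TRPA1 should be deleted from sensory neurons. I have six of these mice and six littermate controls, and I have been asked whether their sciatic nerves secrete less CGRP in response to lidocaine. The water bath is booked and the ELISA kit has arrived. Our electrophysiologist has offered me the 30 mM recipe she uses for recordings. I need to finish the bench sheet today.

The CGRP in my tubes can arrive by two routes. At 10 mM lidocaine, it depends on TRPA1 and TRPV1, and removing either should cost over 90%. At 30 mM, controls secrete less, while another route, partly using intracellular calcium, works without either channel. With her recipe, I could mistake a perfect deletion for a failed one.

My sheet will therefore specify 10 mM for every nerve. I will collect five-minute fractions at 32°C in buffer, buffer, lidocaine and buffer, then compare genotypes on fraction three minus fraction two.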